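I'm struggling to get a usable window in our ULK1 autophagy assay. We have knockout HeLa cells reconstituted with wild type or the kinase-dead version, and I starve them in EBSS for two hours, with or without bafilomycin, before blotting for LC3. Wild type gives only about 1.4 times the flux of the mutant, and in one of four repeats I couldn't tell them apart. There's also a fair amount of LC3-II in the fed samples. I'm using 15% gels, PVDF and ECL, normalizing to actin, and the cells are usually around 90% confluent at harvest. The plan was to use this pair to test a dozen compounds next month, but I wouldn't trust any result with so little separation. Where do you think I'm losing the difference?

You're probably losing it in the readout. LC3 lipidation often persists without ULK1 activity, partly through ULK2, so 1.4-fold may be near this assay's limit. I'd screen on phospho-ATG14 Ser29 or phospho-ATG13 Ser318, normalized to total protein, which report ULK1 activity much more directly.

Three other things could be narrowing the window:

- Crowded cultures raise basal autophagy. Harvest at 60 to 70% confluence, refresh the medium two hours beforehand, and rinse twice before EBSS. Some fed LC3-II is normal in HeLa.
- Two hours may blur an early difference. Try 30, 60 and 120 minutes with 100 nM bafilomycin, calculating flux as LC3-II with bafilomycin minus without.
- ECL saturation compresses ratios. Check a twofold lysate dilution series and normalize to a total protein stain. Your gels and membrane are fine.

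Run one pilot with both lines and the unreconstituted knockout, adding 1 µM MRT68921 to inhibit ULK1 and ULK2. If the phospho-signal separates cleanly while LC3 doesn't, switch readouts. If the inhibitor lowers the mutant's flux further, suspect ULK2 and confirm by knockdown. If the mutant's phospho-signal exceeds the knockout's, it may retain some activity, so try another inactive allele such as D165A. If wild type resembles knockout on both readouts, check its expression.

If you need flux for the compounds, use HaloTag-LC3 processing, ideally in a ULK1/2 double knockout. I'd want a reproducible threefold window before starting.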